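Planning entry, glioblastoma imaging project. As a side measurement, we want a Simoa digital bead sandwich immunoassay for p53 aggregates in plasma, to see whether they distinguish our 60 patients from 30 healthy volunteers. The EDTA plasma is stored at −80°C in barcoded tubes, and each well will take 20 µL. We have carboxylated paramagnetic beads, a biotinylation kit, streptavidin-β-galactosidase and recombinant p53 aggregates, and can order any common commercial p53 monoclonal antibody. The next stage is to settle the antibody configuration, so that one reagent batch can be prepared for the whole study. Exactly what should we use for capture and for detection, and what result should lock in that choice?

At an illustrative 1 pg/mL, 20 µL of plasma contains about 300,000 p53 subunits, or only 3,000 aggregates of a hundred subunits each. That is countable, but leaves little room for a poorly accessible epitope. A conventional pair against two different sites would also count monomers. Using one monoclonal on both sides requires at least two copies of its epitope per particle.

When a bead catches a normal p53 dimer or tetramer, though, a spare copy of that epitope can bind the detector, and the bead lights up as it would for an aggregate. Dilution in plasma cannot be trusted to pull every oligomer apart. What does an aggregate display that healthy protein hides? Its unfolded core, which PAb240 recognises. DO-1, binding the exposed N-terminus in either conformation, can do the capturing. Unfolded monomers may then count too, which limits the interpretation.

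Whether that selectivity outweighs a less accessible epitope cannot be calculated. Limited experimental evidence from plasma suggests that DO-1 detection tends to read high in healthy people as well, probably through native oligomers, while PAb240 gives weaker signals but much better separation. Recombinant aggregates favour the brighter pair, so only a small comparison on real samples reveals this.

Use DO-1 beads and biotinylated PAb240. Before preparing the batch, compare it with DO-1 detection on about ten patients and ten volunteers, and lock it in if it separates them better with volunteers near the blank. Judge the final separation on the remaining samples.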